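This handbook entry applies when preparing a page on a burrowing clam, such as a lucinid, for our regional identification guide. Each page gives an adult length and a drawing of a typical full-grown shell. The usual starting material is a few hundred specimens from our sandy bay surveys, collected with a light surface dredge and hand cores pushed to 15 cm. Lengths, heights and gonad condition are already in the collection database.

Most people would draw the biggest ripe specimen and quote its length. However, clams can keep growing and changing shape after they first breed. Our dredge skims and our cores are narrow, so larger animals that are deep, scarce or clustered could be absent from every survey.

1. Split the measurements by gear, noting penetration, depth sieved and area covered. Pooled totals hide how little of the habitat was reached.
2. Obtain material from deep, large-volume digging. This matters most, because further shallow samples repeat the same bias. Try broad excavations sieved layer by layer and old dredge hauls that brought up plenty of sediment. Look through jars of related species too, since a large shell may have been given another name.
3. If the cores held no large clams, divide 3 by their total area for an approximate 95% upper density limit. Half a square metre leaves room for six per square metre. Clustering makes the limit less reliable, and it applies only to the depth sieved.
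4. Lay the shells out by size and plot height/length and width/length against length. A trend continuing through the largest shells means their outline should not be drawn as final.
5. Confirm that large and small shells belong together using the larval shell (prodissoconch) or DNA, because these do not change with growth.
6. Print "largest examined" and "ripe at" as separate values. If step 2 was impossible, add: "Our equipment may miss bigger individuals, and full-grown size and shape have not been confirmed." This keeps readers from rejecting a correct identification because their shell is too large.

This precaution comes from limited observations of deep-sea thyasirids and may not apply to a given clam. No correction factor exists, so never scale up a length. If deep digging yields the same maximum, describe the species as small with greater confidence.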